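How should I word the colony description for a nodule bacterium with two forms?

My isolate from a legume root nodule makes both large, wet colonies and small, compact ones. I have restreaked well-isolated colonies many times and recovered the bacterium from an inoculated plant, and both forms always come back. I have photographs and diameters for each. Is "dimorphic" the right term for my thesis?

**Best answer:** Writing "dimorphic" now could give two organisms a single description. Different bacteria can stay attached during streaking and grow into one tidy colony. They can also occupy the same nodule, so neither of your checks establishes purity.

What matters most is pulling the cells apart before plating. Put one colony in buffer with sodium deoxycholate and vortex at maximum speed for five minutes. The concentration is not established, so try several dilute ones beside a tube without detergent. Use one that both forms survive, because killing a partner would look like successful purification.

Plate dilutions, wait at least a week for slow growers, and subculture several colonies of each form. See whether each line keeps its appearance on plates and, if it nodulates, after recovery from a plant. Compare the lines by BOX-PCR and 16S rRNA sequencing.

Stable, genetically different lines are separate strains, and each needs its own measurements. Dimorphism becomes reasonable if the forms match genetically, especially if dispersed cells still produce both. For now, write "two colony types, purity unresolved."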